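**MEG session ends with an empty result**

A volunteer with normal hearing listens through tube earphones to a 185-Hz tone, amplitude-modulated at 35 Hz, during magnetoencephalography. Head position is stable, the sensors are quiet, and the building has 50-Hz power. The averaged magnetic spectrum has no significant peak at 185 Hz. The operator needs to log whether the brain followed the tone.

Check 220 Hz before logging a non-detection. Modulation puts sound at the carrier plus and minus the modulation rate, and a healthy listener's phase locking can be detectable at one of these sidebands alone. Skip the lower sideband here, because 150 Hz is a mains harmonic.

For every volunteer, divide the power at 185 and at 220 Hz by the mean of 20 clean neighboring bins. Accept either ratio above 4.05, which allows for two tests, provided the peak disappears with the tubes clamped. If neither passes, log "not detected," without inferring impairment.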